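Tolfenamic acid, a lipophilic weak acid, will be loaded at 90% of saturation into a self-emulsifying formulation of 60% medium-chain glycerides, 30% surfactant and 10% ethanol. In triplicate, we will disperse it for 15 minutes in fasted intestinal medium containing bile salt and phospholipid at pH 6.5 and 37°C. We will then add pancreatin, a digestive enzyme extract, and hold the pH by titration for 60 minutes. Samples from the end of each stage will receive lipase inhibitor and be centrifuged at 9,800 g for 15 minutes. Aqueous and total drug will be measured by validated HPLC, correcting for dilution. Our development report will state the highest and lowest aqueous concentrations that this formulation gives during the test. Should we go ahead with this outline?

Digestion continuing in the sample tube could make drug appear to have precipitated earlier than it did, but the lipase inhibitor deals with that. A drifting pH would change the solubility of a weak acid considerably, and titration holds it steady. The added volume is corrected for, and total drug provides a check on sampling losses. I see no reason to change those parts.

Centrifugation at 9,800 g may leave very fine droplets in the aqueous layer, so the result will include drug carried in colloids as well as free drug. That is the usual meaning of aqueous concentration in this test, and it is acceptable for describing solubilisation.

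The harder question is whether two sampling times can give a highest and a lowest value. On dispersion, ethanol and some surfactant leave the oil, and a formulation loaded to 90% of saturation can become supersaturated. Its concentration may peak and fall before minute 15. Pancreatin then hydrolyses medium-chain glycerides quickly, largely within the first several minutes. That could release drug from oil into the aqueous colloids and produce a peak, followed by precipitation. It could also cause an early dip, followed by recovery as digestion products form mixed micelles and ionised drug redissolves. A flat profile, a brief peak and a brief trough could all give identical readings at the ends of the two stages. Triplicates would make those readings more precise without revealing anything between them. I cannot predict which shape will occur, but nothing here guarantees that the extremes fall at the sampled times.

I would not go ahead with this schedule, as I think there is a considerable risk of understating the range. Keep the method, but sample at about 1, 5 and 15 minutes of dispersion and 2, 5, 10, 15, 30 and 60 minutes of digestion, inhibiting and spinning each sample immediately. The report can then state the highest and lowest concentrations observed, with their times.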